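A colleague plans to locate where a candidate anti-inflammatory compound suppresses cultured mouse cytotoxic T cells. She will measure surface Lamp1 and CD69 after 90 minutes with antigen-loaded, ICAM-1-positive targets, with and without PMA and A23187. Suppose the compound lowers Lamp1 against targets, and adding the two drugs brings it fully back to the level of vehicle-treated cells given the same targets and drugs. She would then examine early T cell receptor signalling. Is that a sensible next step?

Yes, it is. The reading that needs care is a failed rescue. In cultured mouse cytotoxic T cells, PMA and A23187 produce strong CD69 but modest degranulation, and a robust response to ICAM-bearing targets still depends on antigen and LFA-1. Cells that make poor contact can therefore stay low despite the drugs and be mistaken for cells with faulty granules.

In her scenario, the rescue is complete. Compound-treated cells expose as much Lamp1 as equally stimulated controls, so they can deliver and fuse their granules. The compound impairs something the drugs can bypass or make up for, which justifies looking upstream. Laboratories differ in how much Lamp1 the drugs induce alone, and she can check that in her own vehicle wells, but the answer will not undo a full rescue.

She can carry out the work in the ordinary way:

1. Give vehicle-treated and compound-treated cells medium, drugs alone, targets alone, or drugs with targets. Keep the solvent concentration matched.
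2. Use final concentrations of 10 ng/mL PMA and 1 µM A23187, and incubate for 90 minutes at 37 °C with labelled anti-Lamp1 present.
3. Stain for CD69 and gate on live T cells, so that dying cells and free targets do not distort the comparison.
4. Subtract each group's unstimulated Lamp1 background, then compare compound with vehicle within each stimulus. Repeat with independent cultures.
5. Stimulate the receptor without the two drugs, and measure early events such as ZAP-70 and LAT phosphorylation, calcium entry and ERK activation, with and without compound.

Given the full rescue she describes, she has no need to hold up the project for conjugate assays. She should proceed with the upstream signalling experiments.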